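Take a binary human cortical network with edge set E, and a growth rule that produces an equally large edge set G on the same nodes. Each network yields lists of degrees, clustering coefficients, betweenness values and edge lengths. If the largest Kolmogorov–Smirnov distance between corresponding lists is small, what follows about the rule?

Concluding that G resembles E skips a step. Each distance compares sorted values, and sorting erases location. Hence human models can score well while misplacing hubs and missing most long within-hemisphere edges.

Restoring node identity gives the Spearman correlation between paired degrees. Restoring edge identity gives recovery, |E∩G|/|E|, and false discoveries, 1 − |E∩G|/|G|. Pooling hides long edges, so split both at 30 and 90 mm.

These quantities need a scale, which smoothed random-feature models and pairs of real people supply. Credit the rule with reproducing E only when it beats the former and approaches the latter.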